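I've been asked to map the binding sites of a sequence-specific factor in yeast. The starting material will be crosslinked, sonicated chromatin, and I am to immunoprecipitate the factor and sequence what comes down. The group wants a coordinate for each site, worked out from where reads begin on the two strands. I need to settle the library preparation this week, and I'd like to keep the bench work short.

My usual shortcut would be Tn5 tagmentation on the beads, but in this material it puts many 5′ ends on the wrong side of the site. I need forward ends on the left and reverse ends on the right, which adapter ligation gives. The mixing is known mainly from Ume6, with Abf1 and Reb1 looking similar, so I should expect it for my factor.

I'll sonicate to 100–500 bp, immunoprecipitate and ligate adapters to the sheared ends. I'll plot each strand around strong, isolated motifs in both 200 bp and 2 kb windows. Then I'll shift each strand inward by half the peak separation and take the summits.

Is ligation sure to work? For avoiding the mixing that tagmentation adds, yes, because it makes no new cuts. It won't cure high background or separate tightly clustered sites, and I can't promise a particular gain in coordinate accuracy, as that is unsettled. If the group later needs near-base positions, I'll use ChIP-exo 5.0. This week I'm ordering ligation reagents.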